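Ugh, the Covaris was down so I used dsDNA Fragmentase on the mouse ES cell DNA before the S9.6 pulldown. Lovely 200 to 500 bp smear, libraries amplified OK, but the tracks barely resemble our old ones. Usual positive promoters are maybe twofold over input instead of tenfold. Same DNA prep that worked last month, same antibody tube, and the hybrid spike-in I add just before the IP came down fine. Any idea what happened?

My best bet is that Fragmentase destroyed your R-loops before the IP. It combines a nicking nuclease with a T7 endonuclease I variant, and the junctions and displaced strand of an R-loop are plausible targets. Cutting in or near the loop can also let the RNA escape by branch migration. Bulk DNA would still give a lovely smear and amplifiable libraries, and your spike-in went in afterwards, so it only shows that the pulldown worked.

Next I'd suspect any heat inactivation or warm elution, since short R-loops come apart more easily. Stop with EDTA and clean up at room temperature instead. Less likely, the prep has lost hybrids over the month and needs replacing.

To tell these apart, split the prep into untreated, Fragmentase-treated and mock-treated portions, giving the mock the same buffer, temperatures and cleanup. Dot blot about 250 and 500 ng of each with S9.6, including RNase H controls. Loss only with enzyme implicates Fragmentase, loss in the mock points to handling, and weak untreated DNA points to storage. Include any leftover input from the failed run. You can also add spike-in before fragmentation, though a plain hybrid may survive conditions that an R-loop won't.

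For the repeat, I'd borrow a Bioruptor or probe sonicator rather than optimise Fragmentase. On a Bioruptor, start with 30 seconds on and 30 off at 4°C, checking every few cycles until you match your old size range. Failing that, digest overnight at 37°C with HindIII, EcoRI, BsrGI, XbaI and SspI. That is reliable, but gives broader peaks that won't compare directly with your Covaris tracks. I wouldn't swap in S1 nuclease, which can also distort the map. Mung bean nuclease cuts R-loop junctions and largely spares the hybrid, but you'd still sonicate afterwards. Fragmentase is fine for sizing restriction-digested material after the IP and RNase H treatment.

Before making more libraries, check two positive promoters and a negative region by qPCR, looking for something near your usual tenfold. I'd leave the current tracks out of comparisons, because the losses probably vary by locus and rescaling won't fix that.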